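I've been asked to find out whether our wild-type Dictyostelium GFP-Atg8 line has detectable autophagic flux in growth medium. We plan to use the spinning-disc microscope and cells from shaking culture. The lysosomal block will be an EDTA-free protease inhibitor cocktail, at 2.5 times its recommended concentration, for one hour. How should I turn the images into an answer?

Most people would worry about a cocktail stripping metal ions from the cells, but this one contains no EDTA.

I'm more interested in its resemblance to other assays that measure a process by blocking it. These mislead when the blocker also moves the readout by another route. Two hours of concanamycin B can alter puncta in amoebae incapable of autophagy, probably through side effects, and any extra spots would pass for flux. That requires a drug response without autophagy. In Dictyostelium, this cocktail at this strength and duration produces almost none.

I'll therefore use the ordinary comparison: cocktail against vehicle for one hour, about 200 cells per group across three independent experiments. For each experiment I'll calculate log2 of the treated-to-vehicle ratio of mean puncta per cell, reporting both means and their difference too. Values consistently above zero will mean detectable flux.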